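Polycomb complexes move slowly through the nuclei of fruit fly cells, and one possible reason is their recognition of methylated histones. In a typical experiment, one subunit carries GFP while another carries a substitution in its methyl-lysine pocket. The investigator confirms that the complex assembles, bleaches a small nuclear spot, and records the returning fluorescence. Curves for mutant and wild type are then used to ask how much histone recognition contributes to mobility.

First establish that the mutant keeps its other cellular contacts. Pull down both complexes through the tagged subunit, blot for endogenous chromatin-associated partners, and divide each partner's signal by the amount of complex recovered, using replicate preparations. Assembly alone is insufficient, because an intact complex that loses a slow partner recovers faster and falsely implicates the pocket. Next, measure methylated peptide binding and target repression with your own construct, whatever its published description. Only when both are lost does normal recovery suggest that histone recognition contributes little to mobility.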